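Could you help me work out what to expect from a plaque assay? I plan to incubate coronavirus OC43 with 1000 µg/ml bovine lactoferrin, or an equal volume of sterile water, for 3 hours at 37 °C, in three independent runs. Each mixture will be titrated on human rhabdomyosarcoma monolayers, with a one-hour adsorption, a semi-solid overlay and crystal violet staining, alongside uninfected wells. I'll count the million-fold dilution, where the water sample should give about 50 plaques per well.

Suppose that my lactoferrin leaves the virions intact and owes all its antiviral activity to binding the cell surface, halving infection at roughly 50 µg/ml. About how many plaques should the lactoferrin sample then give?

Expect about 50 plaques per well, the same as the water sample within counting noise.

There are no cells in the three-hour incubation, so lactoferrin that acts only at the cell surface has nothing to work on. Any loss of infectivity from sitting at 37 °C is shared by both samples.

Lactoferrin does travel with the virus onto the monolayer, so it is worth checking whether enough arrives to block adsorption. The million-fold dilution takes 1000 µg/ml down to 0.001 µg/ml, which is 50,000 times below the concentration that halves infection. On a simple binding curve, that gives roughly 0.002% inhibition, far less than one plaque. Carryover would matter in undiluted or tenfold-diluted samples, but it is negligible in the wells you will count.

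Counts near 50 have a sampling standard deviation of about 7, so individual wells between roughly 35 and 65 would be ordinary in either group. Across your three runs, the two titres should be essentially equal.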